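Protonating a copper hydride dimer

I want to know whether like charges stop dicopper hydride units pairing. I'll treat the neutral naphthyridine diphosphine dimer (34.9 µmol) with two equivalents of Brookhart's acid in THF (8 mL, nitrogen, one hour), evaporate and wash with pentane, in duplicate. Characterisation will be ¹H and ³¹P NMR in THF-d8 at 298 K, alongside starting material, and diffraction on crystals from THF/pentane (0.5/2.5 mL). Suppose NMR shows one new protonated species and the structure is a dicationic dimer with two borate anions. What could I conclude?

Brookhart's acid delivers protons with a large, weakly coordinating borate anion. Two equivalents supply one proton per dicopper unit, and adding it to the ligand's deprotonated linker makes each unit a monocation. Diffraction then shows whether those units are joined in the crystal, while NMR reports on the bulk product.

The acid could instead remove hydride as H₂, but your proton spectrum distinguishes the two outcomes. Ligand protonation retains the hydride resonance and converts the linker methine into a methylene.

With that pattern, a dimer accompanied by two borates means that two positively charged dicopper hydride units remain paired. You could conclude that like charges do not prevent pairing in this system, since one isolated dicationic dimer is enough to establish that.

State the dimeric structure as a solid-state result. The single NMR species is consistent with it persisting in THF, although a monomer or fast exchange would also give one set of signals. To extend the claim to solution, compare its diffusion by DOSY with that of the neutral dimer.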